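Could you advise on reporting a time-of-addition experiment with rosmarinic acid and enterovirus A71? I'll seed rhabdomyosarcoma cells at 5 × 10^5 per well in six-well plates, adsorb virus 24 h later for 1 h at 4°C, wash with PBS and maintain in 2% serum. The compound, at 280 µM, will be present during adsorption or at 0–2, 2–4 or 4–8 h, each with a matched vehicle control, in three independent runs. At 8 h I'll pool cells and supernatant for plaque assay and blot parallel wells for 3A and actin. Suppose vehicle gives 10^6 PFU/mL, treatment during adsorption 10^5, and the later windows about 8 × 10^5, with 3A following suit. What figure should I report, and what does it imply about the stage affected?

At 280 µM, it is fair to ask whether rosmarinic acid lowers yield by harming the cells. Your schedule largely answers that. Toxicity would have to remove 90% of production after one cold hour, yet only about 20% after two to four warm hours at the same concentration. The 0–2 h window is especially useful, because it leaves almost as long for delayed damage to appear. Toxicity might contribute to the small later reductions, but it is an implausible explanation for the adsorption effect, particularly if actin and the monolayers are comparable.

Compound could also carry over into the plaque assay and inhibit infection there. However, the adsorption treatment is washed away, and counting these titres requires roughly a thousandfold dilution or more. Carryover would be greatest in the 4–8 h sample, which shows little inhibition. The matching fall in 3A, a nonstructural protein made in infected cells, also confirms the effect independently of plaque formation.

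I would report a 90% reduction in virus yield at 8 h, equivalent to tenfold or 1 log10, when 280 µM rosmarinic acid is present during adsorption, relative to its matched vehicle. Report the later windows separately as about 20%, or 0.1 log10, which is small enough to fall within ordinary plaque assay variation. Because 4°C permits binding while largely preventing internalisation, and addition immediately afterwards does little, the pattern points to attachment as the main stage affected, with little effect on subsequent entry or replication. It does not distinguish action on the virion, including direct inactivation, from action on the cell surface. If you want to make that further claim, compare pretreating the cells with preincubating the virus and diluting out the compound before infection.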